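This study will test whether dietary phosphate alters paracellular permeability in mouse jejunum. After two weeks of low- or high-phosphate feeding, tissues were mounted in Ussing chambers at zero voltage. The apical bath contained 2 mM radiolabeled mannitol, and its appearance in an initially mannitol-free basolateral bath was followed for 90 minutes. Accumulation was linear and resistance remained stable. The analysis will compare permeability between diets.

Absorptive flux overstates paracellular permeability when a carrier also moves the measured solute, as can happen with low millimolar phosphate even after saturation. Such solutes require a reversed gradient to check symmetry. Here the probe is mannitol, which has no appreciable carrier-mediated absorption in jejunum, so the existing measurements suffice. We will calculate P = J/C, where J is steady flux per unit area and C is 2 mM. We will average tissues within each mouse and report the difference between diets with a 95% confidence interval.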